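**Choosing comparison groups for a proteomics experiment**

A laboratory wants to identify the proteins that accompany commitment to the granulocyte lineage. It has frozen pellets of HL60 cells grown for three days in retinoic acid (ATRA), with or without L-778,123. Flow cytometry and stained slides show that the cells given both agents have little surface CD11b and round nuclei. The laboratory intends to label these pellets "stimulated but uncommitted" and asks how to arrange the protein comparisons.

Every comparison depends on that label, so test it first. Continuous L-778,123 suppresses surface CD11b and nuclear lobulation even in differentiating cells. Because it inhibits prenylation, it probably hinders delivery of markers to the membrane, although this mechanism is inferred. If both groups are differentiating, proteins attributed to commitment could simply reflect drug action.

Measure ITGAM, ITGB2 and JAML by RT-qPCR on Day 3 in untreated, inhibitor-only, ATRA plus vehicle and combined cultures. Use a verified stable reference, and calculate 2^(−ΔΔCt) relative to untreated cells. Induction well above the first two groups, in the pattern of the third, means the program is proceeding.

For confirmation, give fresh cultures 5 µM ATRA with inhibitor or vehicle, remove both agents at 24 hours, and assay on Day 3. Expect surface markers and respiratory burst to develop, although inhibitor-exposed nuclei stay round.

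If the transcripts rise, relabel the pellets as differentiating under drug treatment, and study commitment by comparing ATRA-treated with untreated cells. The original label is defensible only if transcript induction also fails in viable cells.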